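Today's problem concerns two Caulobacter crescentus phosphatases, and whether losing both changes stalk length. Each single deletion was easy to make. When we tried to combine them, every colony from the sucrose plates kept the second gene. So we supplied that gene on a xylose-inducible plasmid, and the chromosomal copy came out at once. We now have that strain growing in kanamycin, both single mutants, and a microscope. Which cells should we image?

You may want simply to wash out the xylose. But those sucrose plates measured recovery, and biased recombination or slightly slower growth can hide a viable mutant. Meanwhile, a leaky promoter could make your stalks resemble the single mutant's, and kanamycin and plasmid burden could push them either way.

So first try to lose the plasmid. Freeze the strain, then passage several cultures in rich medium without kanamycin or xylose, diluting 1:1,000 daily for several days. Plate each passage, replica plate, and keep the earliest kanamycin-sensitive colonies. Confirm both deletions and plasmid loss by PCR, including primers inside the supplied gene.

Next, sequence the parent, the plasmid carrier, and the cured clones. Why all three? Every clone inherits whatever arose during construction. If another gene is mutated, restore it, confirm expression, and measure growth. Poorer growth suggests suppression. Also disrupt it alone in the parent and examine those stalks.

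Then measure stalks and growth beside plasmid-free wild type and single mutants, without either additive.

Evidence for this route is narrow, so test each mutant. Deplete, measuring residual protein, if yours keeps a plasmid that controls readily lose, or if cured clones are very sick or need suppressors.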